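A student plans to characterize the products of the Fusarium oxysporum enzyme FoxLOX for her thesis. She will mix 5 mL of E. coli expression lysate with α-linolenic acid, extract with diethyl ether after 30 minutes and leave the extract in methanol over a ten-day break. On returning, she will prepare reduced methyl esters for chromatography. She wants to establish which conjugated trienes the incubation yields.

Question 1. Why would it be a mistake to attribute all her trienes to the incubation?

Answer. Following methanol handling, this system's extracts contain two isomers of 9-methoxy-16-hydroxy-10,12,14-octadecatrienoic acid in equal quantities. The 9,16-diols are also an equal pair of trienes, so absorption and peak ratio won't distinguish them. The favored explanation, still unproven, is that methanol opens an epoxide carried through extraction. With her whole sample in methanol, she would have no record of what was there beforehand.

Question 2. What should she do before storing anything?

Answer. She should make three aliquots of a fresh extract. One is analyzed by LC/MS immediately and meets no methanol, either in preparation or on the column. One is kept in methanol, and one in dry acetonitrile at the same temperature, which separates the effect of methanol from that of waiting. She should examine both after minutes and after several days, searching in negative mode for two peaks at m/z 323, as calculated for the free acids. The first sampling is needed because brief contact hasn't been shown to be safe.

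Question 3. Suppose the pair appears in the methanol aliquot alone. How should she confirm it and proceed?

Answer. She should run the reduced methyl esters on silica with 0.7% isopropanol in hexane for 20 minutes (210 nm), followed by 5% for another 20 (270 nm). The methoxy compounds emerge ahead of the 15,16-diol, with the 9,16-diols last. GC/MS of their trimethylsilyl ethers before and after hydrogenation identifies them, and her thesis should describe the methoxy pair as probable solvent artifacts. Methanol is then excluded from storage, and from workup too if minutes produce the pair. Dry acetonitrile at −80°C is worth trying for spare material, but she should record her main profile promptly, before the break.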